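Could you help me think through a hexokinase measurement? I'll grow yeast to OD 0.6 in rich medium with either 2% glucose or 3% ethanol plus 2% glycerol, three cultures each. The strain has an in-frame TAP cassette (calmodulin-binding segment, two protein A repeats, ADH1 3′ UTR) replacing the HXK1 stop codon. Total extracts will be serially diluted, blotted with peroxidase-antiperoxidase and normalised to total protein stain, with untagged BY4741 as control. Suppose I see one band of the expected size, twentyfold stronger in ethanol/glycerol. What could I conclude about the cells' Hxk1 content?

The obvious reading is that these cells contain about twenty times more Hxk1 per unit of total protein on ethanol/glycerol. The tagged gene is their only source of Hxk1, and peroxidase-antiperoxidase binds its protein A repeats directly, so Hxk2 and Glk1 do not contribute. A blank BY4741 lane confirms specificity, and the dilutions let you compare signals within the linear range.

Could the cassette create the difference? It adds roughly 20 kDa and replaces the native 3′ UTR, either of which might shift abundance. However, both sets of cultures carry it, so any constant effect cancels in the ratio. To mislead you, it would need a large effect that depended on carbon source. Glucose repression of HXK1 acts mainly through the promoter, which is intact, and strong derepression without glucose is just what the native gene should do.

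The straightforward reading therefore holds. Hxk1 is roughly twentyfold more abundant relative to total protein in ethanol/glycerol, consistent with release from glucose repression. Report that ratio with the spread across your three cultures.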